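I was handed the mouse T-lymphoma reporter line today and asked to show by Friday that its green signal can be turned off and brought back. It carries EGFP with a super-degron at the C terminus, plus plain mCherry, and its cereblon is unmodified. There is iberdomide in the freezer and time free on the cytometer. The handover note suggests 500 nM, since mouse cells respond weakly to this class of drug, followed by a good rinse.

First I will cut the dose to 10 nM, because that largely decides whether the signal stays back. Even ordinary mouse cereblon clears this reporter with a half-life of around half an hour at that concentration. Using 500 nM would buy slightly deeper depletion, but I should then expect an encouraging rise 3 h after rinsing and a fall by 6 h. I cannot rely on another rinse to rescue that, and harsher washing is untested.

I'll treat for 6 h and bracket with 1, 3 and 30 nM, washing out every concentration. I need vehicle wells handled the same way, plus wells that never leave the drug. My cytometer bookings must cover pretreatment, washout, and 3, 6 and 24 h afterward.

After gating on mCherry, I'll take geometric means, subtract green background, divide by mCherry and normalize to vehicle. The winner is the lowest dose that depletes enough without slipping back after 3 h. If it slips, I go lower. I should promise only about 70% restoration for Friday.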